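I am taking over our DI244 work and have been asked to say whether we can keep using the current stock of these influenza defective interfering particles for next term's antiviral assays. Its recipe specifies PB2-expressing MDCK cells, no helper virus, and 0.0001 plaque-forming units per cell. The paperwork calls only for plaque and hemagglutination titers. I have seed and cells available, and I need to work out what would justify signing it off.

Repeating the titers would not settle this. DI244 made at 0.0001 looks like DI244 made at 0.01 by both measures, while containing much less interfering RNA and suppressing a small virus dose over tenfold less. I need to see what this stock does to an infection.

I will start by making a comparator at 0.01 and harvesting at its plaque titer peak, before the titer drops. I won't try 0.1 for good measure, because that gives weaker suppression despite similar RNA. This also tells me that an RNA assay cannot make the decision for me.

I will titer both stocks on PB2 cells and dilute the more concentrated one until they match. Each then goes onto ordinary MDCK cells at 125 μL per million cells, with medium-only wells alongside. I will replicate the assay so that I know how much it varies.

The challenge is the part I most need to get right. Standard virus goes in at 0.01 plaque-forming units per cell, because at 10 I could miss the difference entirely. At 24 hours I will collect supernatants and count plaques on ordinary MDCK cells.

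If the comparator suppresses strongly and our stock does worse, beyond assay variation, the titers have been misleading us. That would not tell me why. Particles without the defective segment might have multiplied, or the segment might have been copied or packaged badly. I would replace the stock either way, even with normal-looking RNA.

If both suppress strongly and equally, with plaques still countable, I can match these two by titer until the seed or process changes. If neither suppresses well, neither is cleared, and I will check the assay and comparator before repeating. I will sign off the old stock only if it equals a strong comparator.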